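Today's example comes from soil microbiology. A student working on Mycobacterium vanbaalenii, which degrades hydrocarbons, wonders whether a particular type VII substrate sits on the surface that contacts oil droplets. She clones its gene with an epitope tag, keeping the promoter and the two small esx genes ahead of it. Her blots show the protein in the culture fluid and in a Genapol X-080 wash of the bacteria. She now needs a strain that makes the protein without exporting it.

Those two small genes are what should catch your eye. When a substrate comes with its own upstream esx pair, removing the pair is the better-supported first control, because it can empty both the wash and the culture fluid while production continues.

Why not simply mutate the secretion motif? Release and extractability can have different requirements. A motif mutant may vanish from the fluid yet give an undiminished band in the wash, and she would wrongly write that band off as background.

So she removes both genes from her plasmid, leaving the promoter, the substrate's ribosome-binding site and the entire tagged gene untouched. For each strain, she blots cells, fluid, wash and washed pellet, probing also for a lysis marker and a native surface protein. She needs a clear cellular band, two empty external fractions and normal recovery of the native protein.

The evidence for this choice is thin and the mechanism is unknown, so her own blot must validate it. Showing actual exposure takes another method, such as staining intact bacteria.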